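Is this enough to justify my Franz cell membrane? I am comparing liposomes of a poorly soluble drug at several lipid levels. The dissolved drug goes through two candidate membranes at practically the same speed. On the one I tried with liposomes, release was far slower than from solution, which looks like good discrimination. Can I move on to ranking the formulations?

Not yet. Vesicles sticking to the membrane could produce that gap, and dissolved drug cannot reveal this. Run every formulation, especially the highest lipid level, on both membranes with about six replicates. From cumulative release per area against √time, take the slope as rate and the squared horizontal intercept as lag. Extract the used membranes in ethanol to measure retained drug. If rankings reverse, or rate ratios between membranes vary with composition beyond scatter, a membrane is interfering. Reject one that combines lower rates, longer lags and more retained drug.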